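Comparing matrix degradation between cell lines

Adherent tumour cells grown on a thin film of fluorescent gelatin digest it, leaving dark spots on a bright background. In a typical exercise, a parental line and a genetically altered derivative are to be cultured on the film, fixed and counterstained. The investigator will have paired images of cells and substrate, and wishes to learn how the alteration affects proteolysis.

Assign every spot to one of two compartments, beneath a cell or away from cells, before calculating anything. In one mouse melanoma line, the distant count can shift much more than the count per degrading cell. Scoring only beneath cells overlooks this shift, while a combined count obscures where it lies. Other cells must be examined individually.

Plate equal, sparse cultures for equal times, alongside a coated coverslip without cells. Obtain cell-free area by subtracting thresholded cell area from the field, and calculate:

- Percentage degrading = 100 × cells with underlying spots ÷ all cells.
- Local activity = underlying spots ÷ degrading cells.
- Distant activity = outside spots ÷ cell-free area.

The origin of distant spots is unsettled. They may reflect vesicle-borne protease or the earlier positions of migrating cells. A proposal of secretion should therefore follow live tracking on the same gelatin, zymography and immunoblotting of conditioned medium, and protease depletion, although these fall short of proof.

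Whenever distant activity exceeds the value on the empty coverslip, both compartments belong in the report.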